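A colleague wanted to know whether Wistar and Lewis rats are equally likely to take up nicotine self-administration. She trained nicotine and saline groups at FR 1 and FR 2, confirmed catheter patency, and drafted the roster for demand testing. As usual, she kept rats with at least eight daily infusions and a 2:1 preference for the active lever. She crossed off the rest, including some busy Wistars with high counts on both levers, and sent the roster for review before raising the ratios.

Restore the high-intake rats to the roster before escalation begins. Unselective pressing may pay well enough at FR 2, so cutting them could make slower discrimination in Wistars look like rarer acquisition.

Judge high intake against each strain's concurrent saline group instead of eight infusions. Use its upper 95% confidence limit, mean + t × SD/√n (n controls, n − 1 degrees of freedom). Restored rats that achieve 2:1 over a prechosen stretch of escalation count as late acquirers, however far their intake then falls. Report the strain comparison before and after adding them.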